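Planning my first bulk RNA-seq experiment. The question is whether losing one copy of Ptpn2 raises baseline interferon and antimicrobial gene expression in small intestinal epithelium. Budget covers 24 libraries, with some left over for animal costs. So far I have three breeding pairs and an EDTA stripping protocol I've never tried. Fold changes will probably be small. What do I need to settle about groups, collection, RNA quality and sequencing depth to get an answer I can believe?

I'd compare 12 heterozygotes with 12 wild-type littermates, one library per mouse, because small effects need replication more than depth.

- Breed heterozygote to wild type, expecting four to six litters. Balance sexes, cohouse genotypes across several cages, and collect at 8 to 10 weeks.
- Take the same segment, say the last 8 cm of ileum, at the same time of day, alternating genotypes. Remove Peyer's patches.
- Practice stripping on spare mice. Start with 5 mM EDTA in calcium- and magnesium-free PBS for 30 minutes on ice, shake, pellet and lyse immediately. Check that crypts release, since variable Paneth cell recovery can mimic an antimicrobial phenotype.
- Aim for DNase-treated RNA with RIN 8 or above. If it stays below 7, use ribosomal depletion throughout.
- Prepare stranded poly(A) libraries in one batch and sequence 30 million read pairs each.

Use DESeq2 with sex and litter as covariates, harvesting littermates together. Choose your interferon and antimicrobial gene sets beforehand and make them the primary test, since coordinated shifts are easier to detect. Check Ptprc and Cd3e for lymphocyte contamination, and ask your facility about norovirus and segmented filamentous bacteria, which can shift these baselines.

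Save tissue for repeat genotyping and histology, and spend leftover money confirming hits by qPCR in independent mice.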